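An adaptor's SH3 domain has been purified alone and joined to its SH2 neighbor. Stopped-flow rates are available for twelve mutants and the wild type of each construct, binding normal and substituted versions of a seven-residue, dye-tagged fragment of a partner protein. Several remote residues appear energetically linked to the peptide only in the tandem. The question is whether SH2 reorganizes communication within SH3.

Start with binding free energy, G = RT ln Kd, where Kd = koff/kon for a single conformation. Denote wild type by w, protein mutant by p, ligand mutant by l, and both by pl. The summed single effects minus the double effect give

C = Gp + Gl − Gw − Gpl = RT ln[(Kp × Kl)/(Kw × Kpl)].

Thus C is negative when binding weakens more than additively. Contributions from the peptide's ends and dye cancel only if they respond additively to the mutations. Any remainder enters D = C(tandem) − C(isolated), unless it is identical in both constructs.

Similar wild-type affinity at another length constrains just one of four terms. Mutating a second peptide position retains the same ends and dye. Neither excludes a strong coupling vanishing on extension, leaving more similar maps.

Therefore, before crediting SH2, measure D again with a natively extended peptide and identical mutations. Replicate and propagate errors, distrusting differences below about 0.2–0.3 kcal/mol. Persistence supports a neighbor effect across those ligands, whereas disappearance makes it ligand-specific. The algebra cannot predict which you will find.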